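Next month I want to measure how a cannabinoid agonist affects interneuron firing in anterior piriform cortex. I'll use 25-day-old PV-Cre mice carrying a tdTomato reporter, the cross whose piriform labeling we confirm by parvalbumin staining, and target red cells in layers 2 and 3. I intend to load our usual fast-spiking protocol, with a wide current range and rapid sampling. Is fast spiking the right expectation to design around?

A targeted recording samples whichever cells the genetic label makes visible, so the firing I see depends on the line and the location together. That is why a familiar line can surprise people in a new region. With G42 in young mice, green cells are fast-spiking in neocortex, whereas those in anterior piriform cortex are high-resistance, broad-spiking and adapting. If I were taking that line into piriform, I would begin by comparing the two regions in the same slices.

My label is PV-Cre, however, and my targets lie in piriform layers 2/3. Those cells are already known to be fast-spiking in that very location. Whatever the piriform G42 cells turn out to be, their identity doesn't change this, and our staining already covers the marker.

So I'll keep the rapid sampling for narrow spikes, use enough current to reach high rates, and make sure spike detection can separate closely spaced events. Each cell's predrug firing curve will be its baseline. I'm going ahead with the usual protocol.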